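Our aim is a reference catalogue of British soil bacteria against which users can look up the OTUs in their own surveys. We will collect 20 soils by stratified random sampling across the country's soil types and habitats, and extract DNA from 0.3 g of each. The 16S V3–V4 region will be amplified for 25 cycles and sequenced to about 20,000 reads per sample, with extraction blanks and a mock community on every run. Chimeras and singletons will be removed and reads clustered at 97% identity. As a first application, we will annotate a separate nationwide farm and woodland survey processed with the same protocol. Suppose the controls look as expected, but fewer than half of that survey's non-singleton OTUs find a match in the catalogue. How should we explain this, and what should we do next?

A taxon must first occur at a sampled site, then be present in 0.3 g of soil, survive extraction and amplification, and be read at least twice. Extraction and primer biases lose some taxa, but the survey shares those biases, so they explain little of the mismatch. Residual errors and clustering boundaries will create some unmatched OTUs, although a clean mock community argues against these dominating.

The large losses come from sampling. Twenty soils provide only 6 g of material and about 400,000 reads. Stratification leaves very few representatives of each combination of pH, habitat and land use, while a taxon at one part in 100,000 yields just 0.2 expected reads per sample. Singleton removal then discards many that were detected. A nationwide survey will readily recover numerous patchy or rare taxa that this catalogue missed, and blanks and mocks cannot reveal that gap.

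The likeliest explanation is therefore an undersampled catalogue, and unmatched OTUs should not be called novel or specific to farms and woodland. The next step is to plot OTU accumulation against soils sampled and calculate matching by reads, which should be considerably higher than matching by OTUs. The catalogue should then be expanded to hundreds of soils, probably around a thousand, until matching of held-out samples levels off.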